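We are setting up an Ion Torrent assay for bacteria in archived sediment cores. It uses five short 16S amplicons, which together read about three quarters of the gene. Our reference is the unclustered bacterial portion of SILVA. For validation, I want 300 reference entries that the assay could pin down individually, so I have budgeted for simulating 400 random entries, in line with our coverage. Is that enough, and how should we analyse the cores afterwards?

It is unlikely to be enough. The fraction of the gene you read does not give the fraction of entries you can identify. In an unclustered collection, one close neighbour differing only outside your reads is sufficient to spoil an identification, whatever the instrument. Six regions covering about 80% of the gene make only around 40% of Greengenes entries unique. That figure rests on one panel and one database, so calculate yours as follows.

1. Prepare the reference. A reasonable rule is to keep distinct sequences, expand those with up to three ambiguous bases and discard those with more. Retaining duplicates lowers uniqueness.

2. Run in silico PCR on every entry with all five primer pairs, allowing about two mismatches per primer. Exclude primers and any bases beyond your usable read length.

3. Group entries whose results agree in every region. Record failed amplification as a separate state.

4. Calculate p as the number of entries that amplify and are alone in their group, divided by the total. Repeat while adding regions one at a time to learn what each contributes.

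5. Draw the smallest N for which Np − 2.33√(Np(1−p)) ≥ 300, giving about 99% probability of reaching your target. If p were 0.35, you would need about 960 draws, and your original 400 would supply about 140. The formula covers sampling luck only, so it cannot rescue a wrong guess at p.

6. Test the drawn entries for uniqueness against the whole reference, and compare the yield with Np.

For the cores, assign reads to regions by primer and fit one abundance vector across all five by maximum likelihood, reporting indistinguishable entries as groups. Sequence a mock community to check precision and recall under real instrument errors. Also calculate each member's ambiguity, exp(−Σ q ln q), with q the normalised frequencies of its candidate sequences. Even after a steep fall, this can remain far above one. If you only need genera, such groups are often adequate.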